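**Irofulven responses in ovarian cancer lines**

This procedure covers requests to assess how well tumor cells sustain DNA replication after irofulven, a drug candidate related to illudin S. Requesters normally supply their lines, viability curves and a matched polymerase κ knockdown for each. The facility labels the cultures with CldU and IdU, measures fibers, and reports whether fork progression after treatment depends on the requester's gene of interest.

Most people would first try adding IdU directly after treatment, to keep the tracks together. However, drugs of this family need activation, and their effect can build for hours after removal. Early labeling may miss a real dependence.

1. Apply 25 µM CldU for 30 minutes, then wash. This captures synthesis before damage.
2. Treat for one hour. Establish the irofulven dose separately, because illudin S doses need not transfer.
3. **Wash and allow about three hours without drug or label.** Letting the effect emerge takes priority over track continuity.
4. Apply 250 µM IdU for 30 minutes, matching the first pulse, and harvest after a cold PBS wash.
5. Report median IdU length divided by median CldU length. Do not pair tracks, because forks start and end during the interruption.
6. Include equally timed vehicle controls for every genotype. Ratios near one show that handling alone has little effect.

The timing is borrowed from limited illudin S evidence, and activation varies between lines. Pilot zero, one and three hours, selecting the earliest that clearly resolves the polymerase κ knockdown from its parent. Much longer waits risk including fork collapse.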